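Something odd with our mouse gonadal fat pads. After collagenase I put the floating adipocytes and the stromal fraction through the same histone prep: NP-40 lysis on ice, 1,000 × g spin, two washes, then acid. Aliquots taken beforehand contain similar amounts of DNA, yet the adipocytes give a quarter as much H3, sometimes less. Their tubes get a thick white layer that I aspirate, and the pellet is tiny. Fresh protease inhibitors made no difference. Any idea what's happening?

You're probably aspirating the nuclei with that white layer. Adipocyte nuclei sit pressed against the lipid droplet, and on ice the fat congeals and carries them upwards. That fits the tiny pellet despite similar starting DNA.

If you only need histones, try avoiding that loss by Douncing whole cells directly in 0.33 M sulfuric acid. Spin at 250 × g for 10 minutes, remove the oil, and rotate the pellet and liquid together for 2 hours at 4 °C before clearing and TCA precipitating. Recovery from mouse cells is uncertain, so compare methods on split samples of both fractions.

If you need nuclei, lyse in five to ten volumes of buffer and give the cells 10 to 15 strokes with a loose Dounce pestle, working briefly at room temperature. Spin at 1,000 × g for 10 minutes before chilling, then homogenise the fat layer again in fresh buffer and pool the pellets. Move them to a clean tube with a fresh tip so that grease on the wall doesn't follow, and keep everything cold from there.

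The quickest check is to stain a little white layer, the liquid beneath and the pellet with DAPI or Hoechst. Plenty of nuclei in the fat would confirm the loss. If they're still in intact cells, lysis is incomplete and you need more strokes. If the first pellet is rich in nuclei but the final one isn't, the washes are responsible, so wash once in a swinging bucket rotor and leave some liquid behind.

Should recovery stay poor and you only need blots, lyse both fractions directly in hot 1 to 2% SDS, sonicate, spin and collect the liquid beneath any fat. Load by DNA equivalents to compare H3.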